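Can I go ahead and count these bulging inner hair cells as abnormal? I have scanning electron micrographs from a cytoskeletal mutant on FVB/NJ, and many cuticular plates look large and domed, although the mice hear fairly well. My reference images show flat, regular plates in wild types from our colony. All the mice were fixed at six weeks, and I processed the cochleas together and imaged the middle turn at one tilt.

Yes, you can. The time to hesitate is when FVB/NJ mice of about four months or more are judged against young ones. By then, wild-type inner hair cell plates can themselves be enlarged and knobbed, at least in the one colony where this is documented, and surface images can confuse that with swelling.

Your animals were all six weeks old, and your controls have the regular plates expected at that age. Age cannot explain the difference, so you need neither older controls nor sections to make this count.

Define the normal range from your existing wild types, code the images to hide genotype, and divide the number of abnormal plates by the number examined in each mouse. Compare the genotypes using the mouse as the unit of replication. Keep a separate tally of fused or disordered bundles.

Fairly good hearing is no reason to doubt what you see, since swollen plates can coexist with preserved responses. Report the doming as a surface phenotype of the mutant at six weeks.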